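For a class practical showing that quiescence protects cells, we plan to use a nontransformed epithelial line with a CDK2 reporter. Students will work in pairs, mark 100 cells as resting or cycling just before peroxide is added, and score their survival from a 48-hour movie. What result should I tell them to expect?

Expect a smaller gap than you'd like. They will be totalling cells that may take different courses, and totals muffle effects confined to a part. The protein DLC1, for example, suppresses Rho signalling at a cell's base, yet seems inert in whole-cell extracts.

Here, stress turns many "cycling" cells quiescent, and their better survival muffles the losses among the rest. Students could decide that resting achieves nothing.

Initial marks alone can't settle that. Have them read CDK2 through the whole movie, daughters included, and draw separate survival curves for cells resting from the start, cells that convert, and cells that keep cycling. The last should fare worst. Supply peroxide and vehicle movies of p21 knockouts too. Lacking spontaneous quiescence, these should lose more to peroxide than normal cells do.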